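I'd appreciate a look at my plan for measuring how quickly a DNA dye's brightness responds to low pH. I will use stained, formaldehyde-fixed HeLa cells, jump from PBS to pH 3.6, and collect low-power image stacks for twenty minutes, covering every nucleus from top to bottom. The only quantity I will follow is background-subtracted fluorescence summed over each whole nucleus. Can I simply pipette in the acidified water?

You can. A jump like this does shrink fixed human nuclei, by about 40% of their volume, which matters when someone measures distances or densities. Such work calls for sealing the sample in fresh glucose oxidase buffer, whose acidification over three to five hours causes far less distortion.

Your readout is a whole-nucleus sum, and that doesn't depend on the dimensions of the nucleus. A slow decline in pH would also remove the very jump you want to follow. Pipette the acid in directly and plot each nucleus's total against time.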